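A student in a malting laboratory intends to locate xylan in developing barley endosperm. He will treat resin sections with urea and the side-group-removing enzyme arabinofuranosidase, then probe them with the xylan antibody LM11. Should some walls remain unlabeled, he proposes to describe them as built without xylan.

How does labeling arise? LM11 binds exposed backbone, so covered xylan looks like none.

Why question the enzyme's sufficiency? In oat sections about 26 days after panicle emergence, it leaves three to four subaleurone layers nearly unlabeled that NaOH reveals strongly. Barley may or may not share this, but if so, his description would be wrong.

What should he do? He should compare adjacent sections given buffer, enzyme, or 0.05 M NaOH (90 minutes, room temperature), washed neutral before labeling. If alkali fills the blanks and a xylanase control abolishes that signal, he should report masked xylan and adopt NaOH.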